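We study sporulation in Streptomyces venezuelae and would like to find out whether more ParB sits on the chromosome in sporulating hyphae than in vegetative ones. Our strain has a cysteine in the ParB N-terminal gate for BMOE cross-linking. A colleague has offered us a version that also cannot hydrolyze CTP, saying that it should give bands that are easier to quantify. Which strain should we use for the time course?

Keep hydrolysis intact, and follow the time course by ChIP-qPCR. Dimer fraction reports gate conformation, which can differ greatly from chromosome association.

In Bacillus subtilis, normal ParB gives almost no gate dimer in cells despite strong enrichment at parS, apparently because much of it has reopened. Hydrolysis mutants give strong dimers, but they also close off DNA and spread differently. The first understates loading and the second overstates it. Streptomyces may differ, which you can check by cross-linking strains with and without parS.

At each stage, fix with formaldehyde and immunoprecipitate with anti-ParB serum. Divide recovered DNA by input at the parS sites, their flanks and a distant locus, then subtract the values from a stage-matched strain lacking parS. To compare totals, use ChIP-seq, ideally with a spike-in, and sum background-subtracted signal over the whole enriched region. Choose the window from the profiles, since spreading could change during development. Report relative occupancy, and check it against the fraction of fluorescent ParB in foci.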